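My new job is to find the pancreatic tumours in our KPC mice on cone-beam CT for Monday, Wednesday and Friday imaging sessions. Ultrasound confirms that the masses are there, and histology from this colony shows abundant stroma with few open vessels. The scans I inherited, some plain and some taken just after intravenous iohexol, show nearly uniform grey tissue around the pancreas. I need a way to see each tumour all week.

My first instinct is to give up on intravenous contrast, since so little blood reaches these tumours. But iohexol clears within minutes, so its failure says little about slow accumulation. Fenestra LC, although sold for liver imaging, does collect in KPC tumours if I wait. At one hour I would mainly see vessels. At 24 hours I should see a blotchy mass, in places as bright as liver.

So I will inject the supplier's dose intravenously on Sunday and scan on Monday at 60 kV, 0.8 mA and 1440 projections, allowing roughly 6 cGy per scan. Liver and spleen will show me high uptake, and kidney low uptake. I will separate the mass from them by its shape and location, keeping its faint areas inside my outline.

One injection can last at least six days, so I will look at what remains before giving more. Late in the week, the border may be brightest.

Support for this comes from very few animals. I will try a few of our mice first and compare locations with ultrasound.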